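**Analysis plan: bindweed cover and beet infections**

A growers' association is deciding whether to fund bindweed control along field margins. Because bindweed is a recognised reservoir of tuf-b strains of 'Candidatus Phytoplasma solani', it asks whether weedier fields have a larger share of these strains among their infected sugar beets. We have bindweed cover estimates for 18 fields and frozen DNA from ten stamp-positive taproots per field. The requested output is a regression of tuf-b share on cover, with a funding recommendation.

The regression depends on complete and correct typing. Standard nested PCR may drop four or five roots in ten, leaving small and possibly unrepresentative field samples. HpaII alone would also merge tuf-d into tuf-b, inflating the very share being modelled.

After Tuf1f/Tuf1r and fTufAy/rTufAy, all extracts without a strong product near 940 bp will therefore be tested afresh with fusAF1/tufBR1 and a semi-nested fusAF2/tufBR1 round. We anticipate that few will remain untyped. That expectation has limited geographical support, so we will check recovery field by field.

Amplicons from either route will be cut separately with HpaII (37°C) and TaiI (65°C). We will score them on 8% polyacrylamide beside identically amplified tuf-a, tuf-b and tuf-d controls, and confirm a selection from every field by sequencing.

Only then will we fit a binomial regression of tuf-b counts out of typed roots on bindweed cover, allowing for extra variation between fields. Roots failing both systems will remain as partial genotypes. Before recommending funding, we will check whether plausible assignments of those roots change the conclusion.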